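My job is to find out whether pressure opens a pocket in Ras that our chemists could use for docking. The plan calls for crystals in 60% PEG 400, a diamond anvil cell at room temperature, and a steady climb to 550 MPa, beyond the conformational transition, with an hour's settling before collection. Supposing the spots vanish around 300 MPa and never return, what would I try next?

I notice that all the waiting comes after the molecules have had to rearrange. A lattice diffracts only while its members look alike. Switching in concert is probably slow, so a brisk push would leave a patchwork of shapes with no long-range order.

Here the push is the climb through 300 MPa. If I took that as the crystals' pressure limit, I would set it about twofold too low, and send the chemists only structures from before the transition. Any pocket that opens beyond it would be missed.

It's tempting to creep through the transition or extend the hour at the top, but neither is established as a cure. What works for Ras, though I couldn't have deduced it, is a night spent well below the pressure where diffraction fails.

So I'd take a fresh crystal to about 200 MPa and leave it for 12–16 hours, keeping it even if its diffraction fades somewhat. In the morning I'd measure the pressure again and go on to 550 MPa. Steps of 50 MPa every 5–10 minutes seem sensible, though that pace is untested. Once the pressure and unit cell stop drifting, I'd collect the data for the pocket search.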